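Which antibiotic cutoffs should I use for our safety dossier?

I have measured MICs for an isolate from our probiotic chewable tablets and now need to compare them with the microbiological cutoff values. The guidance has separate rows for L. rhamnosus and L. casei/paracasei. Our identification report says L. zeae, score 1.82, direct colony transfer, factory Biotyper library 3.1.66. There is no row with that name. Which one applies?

The usual move is to borrow the row of the closest relative, L. casei, but that trusts a doubtful identification. Under your conditions, a supplement isolate called L. zeae at 1.7–2.0 is most likely L. rhamnosus, which can miss its own spectra despite having many in the library.

Run L. rhamnosus PCR first, with a positive control and primers shown to reject L. zeae, L. casei and L. paracasei. If an independent assay confirms a positive, use the L. rhamnosus row. Otherwise, continue identifying it. This rule of thumb has too little evidence behind it to support a dossier alone.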